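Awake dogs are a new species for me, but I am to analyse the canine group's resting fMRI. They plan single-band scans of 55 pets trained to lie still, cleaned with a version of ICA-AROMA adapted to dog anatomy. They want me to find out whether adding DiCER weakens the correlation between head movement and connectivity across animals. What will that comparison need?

A single before-and-after comparison could credit DiCER with a change that rerunning alone would produce. In short, single-band 3T resting scans of healthy humans, non-aggressive ICA-AROMA returns different components on each run, shifting group motion metrics, and DiCER broadens that variation. Whether dogs show as much is an open question, so I won't assume stability.

I'll agree with the group on the smallest useful improvement, then hold the preprocessing and the list of dogs constant. I'll begin with three differently seeded ICA runs and check that their components really differ. Each goes separately through regression, filtering and connectivity estimation, with and without DiCER. For every version, I'll correlate each edge with mean framewise displacement across dogs and calculate the average and its distance dependence. Running DiCER twice on one stored ICA output will show whether it adds variation itself.

Only a spread far below our useful improvement would let me stop at three. I'll schedule about ten runs as my working assumption and give the group means and ranges for both pipelines.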